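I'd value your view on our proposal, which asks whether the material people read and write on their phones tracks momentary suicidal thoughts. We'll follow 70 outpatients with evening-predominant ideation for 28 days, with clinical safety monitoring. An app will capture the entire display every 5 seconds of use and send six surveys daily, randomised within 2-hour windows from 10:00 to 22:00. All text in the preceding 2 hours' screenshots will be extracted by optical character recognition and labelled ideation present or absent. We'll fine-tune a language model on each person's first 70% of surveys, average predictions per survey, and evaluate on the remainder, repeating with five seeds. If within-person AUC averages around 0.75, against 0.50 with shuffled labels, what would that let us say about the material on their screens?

Your model will respond to any characters on the display, which include more than what people read and write. Full-screen captures usually contain the status-bar clock, so character recognition will put the time into most samples. Because your participants have evening-predominant ideation, a model could succeed by learning that "20:" means present and "11:" means absent.

That could be enough to explain your result. As a rough illustration, if ideation is reported at 60% of the last two daily surveys and 15% of the other four, simply distinguishing late from early gives an AUC of about 0.74, even if the content is wholly irrelevant. The daily rhythm persists across your chronological split and all five seeds. Shuffling labels destroys the link with time, so that control would still give 0.50.

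The app may also capture its own surveys. For roughly half of the surveys after each day's first, the previous one falls within the two-hour lookback. Identical questions reveal little, but visible answers or triggered safety messages could predict the next response. This is probably secondary to the clock and depends on your interface.

An AUC of 0.75 would therefore show that screen-derived text predicts reported ideation, but not that the material people read or write tracks it. To test that, crop the status bar before extraction, mask other timestamps, and remove study and safety screens. Then fit a person-specific baseline using time of day and the previous response, and ask whether the cleaned text improves held-out prediction. Because content itself follows daily routines, also evaluate within survey windows and shuffle labels within person and window. If content carries nothing further, the time-only model should roughly match your original one, and within-window AUC should fall towards 0.50. A gain that survives these checks would support an association between screen content and ideation.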